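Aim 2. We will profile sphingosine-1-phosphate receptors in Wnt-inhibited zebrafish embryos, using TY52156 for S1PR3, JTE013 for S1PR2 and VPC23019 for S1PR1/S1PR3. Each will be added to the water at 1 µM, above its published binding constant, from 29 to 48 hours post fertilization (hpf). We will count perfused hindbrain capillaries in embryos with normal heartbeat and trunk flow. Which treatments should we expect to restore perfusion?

Review. Cardiac depression could confound perfusion counts, but your inclusion rule guards against it.

I am more troubled that both dose and specificity are imported from a different biological system. Affinity for one species' protein need not hold for its counterpart, and the concentration around an animal need not be the concentration inside it.

With mammalian constants guiding a fish bath, quite possibly nothing will rescue, and you would wrongly discard the pathway. Known working concentrations are 50 to 100 times higher, although lower ones aren't excluded.

Raising the dose won't make the labels right. In zebrafish, TY52156 at 100 µM acts on S1pr1, VPC23019 at 50 µM seems to block all four receptors examined, and JTE013 at 50 µM leaves S1pr2 overexpression uncorrected. Neither divergence nor uptake is a proven explanation. Please add a preliminary step in which s1pr1, s1pr2, s1pr3a and s1pr5a mRNAs are injected separately, and each group receives each drug or vehicle from 5.5 to 24 hpf. Assign targets and doses from the phenotypes rescued.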